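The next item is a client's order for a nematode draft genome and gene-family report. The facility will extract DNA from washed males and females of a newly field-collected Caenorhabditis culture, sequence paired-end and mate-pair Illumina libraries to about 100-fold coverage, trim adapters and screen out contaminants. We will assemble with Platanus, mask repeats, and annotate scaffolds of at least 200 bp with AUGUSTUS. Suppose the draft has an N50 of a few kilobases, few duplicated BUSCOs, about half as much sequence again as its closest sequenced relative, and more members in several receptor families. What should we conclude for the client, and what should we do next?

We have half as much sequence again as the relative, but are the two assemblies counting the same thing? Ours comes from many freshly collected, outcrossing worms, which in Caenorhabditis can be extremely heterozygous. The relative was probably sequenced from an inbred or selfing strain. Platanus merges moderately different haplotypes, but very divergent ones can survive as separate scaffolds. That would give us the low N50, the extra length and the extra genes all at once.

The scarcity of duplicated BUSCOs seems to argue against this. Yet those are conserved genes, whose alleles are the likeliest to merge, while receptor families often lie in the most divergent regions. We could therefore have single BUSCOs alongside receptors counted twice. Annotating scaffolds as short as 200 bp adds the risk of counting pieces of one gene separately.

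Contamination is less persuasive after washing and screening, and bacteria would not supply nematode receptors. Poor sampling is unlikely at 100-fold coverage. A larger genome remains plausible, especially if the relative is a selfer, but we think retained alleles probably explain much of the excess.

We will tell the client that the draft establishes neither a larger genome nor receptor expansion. Can any recount be trusted when the scaffolds are scarcely longer than the genes? Counting every model risks inflating a family, while keeping only complete ones or longer scaffolds risks losing real members. Some may not have assembled at all. The trouble probably arose during assembly, so that is the step to repeat, and it needs no new sequencing.

First we need a yardstick independent of the draft, which the raw reads' k-mer spectrum can supply as approximate haploid size and heterozygosity. We will then rerun Platanus with several k-mer and haplotype-merging settings and map the reads back to every result. Separated alleles should show about half the single-copy depth or less, with unexpectedly few SNPs, because their reads no longer pile up together. The client will receive a fresh annotation of the contiguous assembly that best fits the yardstick, with only full-depth extra receptors listed as possible expansions. If no version fits, we will report size and family counts as unresolved.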